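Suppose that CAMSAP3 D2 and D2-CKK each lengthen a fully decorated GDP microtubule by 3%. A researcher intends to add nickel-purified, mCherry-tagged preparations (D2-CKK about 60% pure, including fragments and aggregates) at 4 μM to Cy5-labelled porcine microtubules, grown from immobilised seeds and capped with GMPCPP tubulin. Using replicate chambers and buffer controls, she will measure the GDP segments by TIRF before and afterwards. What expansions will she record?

The main question is whether the impure D2-CKK covers less lattice than D2. If 4 µM refers to total protein, it supplies roughly 2.4 µM intact material, perhaps somewhat less after aggregation. A micrometre of microtubule contains about 1,600 tubulin dimers, so even a hundred thousand 10 µm microtubules in a 10 µl chamber provide only about 0.3 nM sites. Protein is in several-thousandfold excess and will not run out.

Coverage then depends on affinity, which you haven't specified. For an illustrative dissociation constant of 0.2 µM, 4 and 2.4 µM give 95% and 92% occupancy, or roughly 2.9% and 2.8% expansion. Even at 1 µM, they give about 2.4% and 2.1%. A substantial gap would require weak binding or the loss of most of the active protein. D2-CKK also carries an additional microtubule-binding domain, which should help offset its lower concentration. Competing fragments would have to outbind the intact protein to dominate, which seems unlikely.

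Timing and resolution look adequate. At a rough association rate of 10^5 to 10^6 per molar per second, binding takes seconds. A 10 µm segment gains 300 nm, against end-location errors of tens of nanometres, whereas a difference of 0.1–0.3 percentage points between the proteins amounts to only 10–30 nm.

I expect her to record close to 3% for both, probably indistinguishable, with buffer controls near zero. That assumes near-saturation, which she can confirm by checking that lattice mCherry intensity and length barely change when the concentration is halved.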